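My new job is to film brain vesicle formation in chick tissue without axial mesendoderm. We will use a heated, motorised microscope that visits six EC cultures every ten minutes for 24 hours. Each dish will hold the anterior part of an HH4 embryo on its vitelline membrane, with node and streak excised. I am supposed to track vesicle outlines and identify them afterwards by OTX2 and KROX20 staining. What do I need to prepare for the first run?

The thing to get right comes before the camera starts. Excising the node and streak leaves a midline slot. If I leave it open and give the tissue plenty of room, I will often be filming two half-plates developing independently, colliding and folding backwards into it. That movement puts OTX2 behind KROX20, and I could waste weeks describing a consequence of my cut as vesicle formation without the axis.

So at the bench I will sweep the two sides together with an eyelash knife until they meet. Then I will dot the membrane with a soldering iron at 250°C, making a complete barrier just outside the explant. If spreading plays a part in the folding, the barrier deals with that too. The combination gives HH4 explants a healed midline and normal order for the day I need.

Once each dish is on the stage, I will confirm that the edges are still in contact and save a first frame marked with the head-to-tail direction. The seam must stay in view throughout the 24 hours. I will also reserve positions for intact embryos with equally close barriers, to see what confinement does to shape.

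The final stain needs CHORDIN as well. About one explant in five will contain remaining or regrown node-derived tissue, and those films go into their own set because they cannot represent development without it. Roughly one in three will show no KROX20, leaving their order unscorable. Six dishes will not go far, so I will book several runs. I should not expect healing to bring back SHH or NKX2.1 in the CHORDIN-negative tissue.

Should any closed explant reverse, I will look through the films for a reopening seam before considering a patterning explanation. I will close and fence every explant, and track vesicles in the CHORDIN-negative ones whose seams hold.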